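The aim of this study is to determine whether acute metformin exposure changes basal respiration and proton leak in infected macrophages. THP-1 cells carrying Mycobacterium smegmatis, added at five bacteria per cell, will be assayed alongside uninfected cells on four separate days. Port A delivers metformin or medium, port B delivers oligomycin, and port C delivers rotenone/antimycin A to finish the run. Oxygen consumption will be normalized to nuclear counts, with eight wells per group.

The natural first choice is to subtract each well's own rate after rotenone/antimycin A, and we will do so. That choice becomes unreliable when heavily infected macrophages receive FCCP before the inhibitors, because the final rate can then climb and cause oversubtraction. Background must in that case come from parallel wells without the uncoupler. None of our ports delivers FCCP, so every well already supplies a suitable background and no extra arm is required.

Non-mitochondrial consumption will be defined as the lowest reading after port C. Basal respiration under treatment will be the last reading before oligomycin minus this value. Proton leak will be the lowest reading between ports B and C minus the same value. Backgrounds will not be pooled across groups, since infection may raise them.

After routine inspection of the traces for failed injections, wells will be averaged within each group and day. Each outcome will be modeled with infection, metformin and their interaction as factors and day as a block. We will report differences with 95% confidence intervals.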